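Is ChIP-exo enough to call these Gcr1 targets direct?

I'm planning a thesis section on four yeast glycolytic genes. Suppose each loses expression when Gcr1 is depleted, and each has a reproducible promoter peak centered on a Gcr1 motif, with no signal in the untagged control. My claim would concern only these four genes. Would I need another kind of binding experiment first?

No, that evidence is enough. The trouble with ChIP maps comes when you call a responsive, motif-bearing gene indirect because it has no peak. Even ChIP-exo can miss many occupied sites, so such a gene deserves a look in other datasets and sometimes footprinting or motif mutation.

All four of your genes have peaks, and you aren't claiming a complete target list, so nothing rests on an absence. A promoter peak over the motif at a factor-dependent gene is good evidence of direct regulation. Report all four as direct targets.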